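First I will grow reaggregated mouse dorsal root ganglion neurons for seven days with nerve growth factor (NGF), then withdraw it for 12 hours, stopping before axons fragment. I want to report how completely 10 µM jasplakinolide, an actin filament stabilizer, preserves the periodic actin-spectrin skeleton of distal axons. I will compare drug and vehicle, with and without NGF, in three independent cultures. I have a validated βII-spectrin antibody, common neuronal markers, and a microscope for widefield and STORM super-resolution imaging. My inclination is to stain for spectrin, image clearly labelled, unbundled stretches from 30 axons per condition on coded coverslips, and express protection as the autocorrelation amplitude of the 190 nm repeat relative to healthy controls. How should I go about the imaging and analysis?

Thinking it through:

Stopping at 12 hours limits the loss of whole axons, but an unfragmented axon can already have lost much of its spectrin. If stretches are chosen because they are clearly labelled for spectrin, selection depends on the very structure being measured. Depleted axons would be nearly invisible, leaving the best-preserved ones to represent each condition. Coding the coverslips cannot prevent this, because a blinded observer would skip the same dim axons.

Autocorrelation adds a related difficulty. Its amplitude is normalized to the variance of the signal, so it describes regularity much better than quantity. An axon that keeps a fraction of its spectrin at 190 nm spacing can still score well. If the drug preserved half the axons and the rest went dark, sampling only the bright half could suggest complete protection. Damage in the deprived vehicle group could be understated in the same way.

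Jasplakinolide competes with phalloidin for actin, but that does not affect a spectrin antibody. The drug might alter healthy axons too, which the drug-plus-NGF group will reveal. STORM comfortably resolves the repeat, and three cultures are workable for large effects, provided the culture is treated as the replicate and the 30 axons as subsamples.

The main risk is therefore overstating protection, and it is likely enough to change the method. Co-stain for βIII-tubulin and choose unbundled distal stretches in that channel alone, by a fixed sampling rule on the coded coverslips, keeping every selected stretch however faint its spectrin. Then measure background-subtracted spectrin intensity per unit length in widefield at fixed settings, before acquiring STORM images of those same stretches. Report spectrin retained and autocorrelation amplitude side by side against healthy controls, counting stretches too dim to analyse as depleted instead of discarding them. Call protection complete only if both amount and periodicity return close to control levels, with intervals across cultures narrow enough to exclude a substantial shortfall.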